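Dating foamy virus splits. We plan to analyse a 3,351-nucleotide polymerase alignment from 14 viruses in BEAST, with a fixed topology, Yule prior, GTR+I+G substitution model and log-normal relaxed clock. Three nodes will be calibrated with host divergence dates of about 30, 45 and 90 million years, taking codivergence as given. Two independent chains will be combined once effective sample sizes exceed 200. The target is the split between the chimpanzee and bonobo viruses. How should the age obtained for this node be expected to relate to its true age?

Your calibrations all lie at 30 to 90 million years, whereas codivergence puts the target at roughly 1 to 2 million. What matters is whether a rate measured on those deep branches transfers to such a shallow one.

In viruses, apparent substitution rates fall as the timescale lengthens. Fast sites in polymerase saturate, while constrained sites keep switching among a few tolerated states. GTR+I+G recovers only some of these hidden changes, so deep branches are compressed and yield a low rate. The chimpanzee and bonobo viruses retain a much more complete record of their changes, and dividing that distance by the low rate gives too much time.

The log-normal clock won't repair this, because it draws branch rates from a common distribution with no dependence on age. The Yule prior may also pull a sparsely sampled shallow node older, though that is probably secondary. Good effective sample sizes only show that you have sampled this model adequately.

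The bias would be negligible only if the apparent rate were nearly flat across a gap of fifteenfold or more. For illustration, even a rate falling with the cube root of time would inflate the age roughly 2.5 to 4 times.

Expect an overestimate, probably severalfold, with a credible interval that may exclude the true age. Add shallow calibrations independent of the target, or fit a time-dependent rate model, such as a power law, using calibrations spanning young and old nodes. An old estimate here would not show that the viruses split before their hosts.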